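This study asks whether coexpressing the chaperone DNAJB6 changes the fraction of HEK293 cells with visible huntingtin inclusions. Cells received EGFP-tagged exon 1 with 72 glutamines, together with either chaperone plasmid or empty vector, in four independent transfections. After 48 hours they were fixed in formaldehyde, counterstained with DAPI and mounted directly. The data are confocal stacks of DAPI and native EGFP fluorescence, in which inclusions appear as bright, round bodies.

Inclusions will be counted directly in the EGFP channel. A co-stain against a second epitope is needed when detection relies on an antibody, since a given clone may label only rims or miss inclusions. Here the signal comes from the tag itself, so antibody binding cannot affect the count.

An analyst blinded to condition will apply the same size and intensity thresholds to all stacks. For each sample, we will divide inclusion-bearing cells by all EGFP-positive cells. We will report the mean difference between conditions, paired by transfection, with its 95% confidence interval.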